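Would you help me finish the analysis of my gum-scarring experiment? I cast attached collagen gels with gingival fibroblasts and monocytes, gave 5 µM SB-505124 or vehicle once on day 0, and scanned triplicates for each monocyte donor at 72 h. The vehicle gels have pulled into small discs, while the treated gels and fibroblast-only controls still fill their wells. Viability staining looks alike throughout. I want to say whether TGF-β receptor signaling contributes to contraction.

Your existing design supports the ordinary reading. Day-0 dosing causes trouble when gels contract anyway and someone concludes that the pathway is irrelevant, although a later addition might have blocked it. Your treated gels stayed full-sized, so there is no negative result for timing to explain, and you need no additional dosing arms for this question.

Have someone outline the gels on coded scans. For each gel, subtract final area from uncontracted area, divide by uncontracted area and multiply by 100. Average the triplicates so that each monocyte donor contributes one value per condition. Then compare inhibitor with vehicle in a paired analysis, plotting the donor pairs and giving the mean reduction with its confidence interval. Show the fibroblast-only controls and viability data alongside, since they support monocyte dependence and argue against cell death as the explanation.

If the measurements bear out what you see, report that SB-505124 given at casting inhibited contraction, supporting a contribution from TGF-β receptor signaling. Mention that the compound also inhibits the related receptors ALK4 and ALK7.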